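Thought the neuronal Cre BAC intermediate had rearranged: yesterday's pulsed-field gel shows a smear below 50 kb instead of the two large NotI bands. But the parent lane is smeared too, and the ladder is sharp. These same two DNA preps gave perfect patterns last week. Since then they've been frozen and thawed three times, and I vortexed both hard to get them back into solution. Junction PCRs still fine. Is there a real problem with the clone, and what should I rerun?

Your clone is very probably fine. Both preps looked right last week and now both are smeared, which points to damaged DNA, most likely from the vortexing and repeated thawing. A rearrangement would usually give different discrete bands, and the sharp ladder clears the gel run. Junction PCRs still work because their short targets survive shearing.

1. Streak the intermediate and parent from glycerol stocks, and make fresh preps by gentle alkaline lysis and isopropanol precipitation. Take two or three colonies of the intermediate.
2. Avoid overdrying the pellets, and let them dissolve in TE overnight at 4 °C. Mix by gentle flicking and use wide-bore tips.
3. Digest about 0.5 to 1 µg with NotI for two hours, using fresh buffer and water, and repeat last week's gel settings.
4. Include undigested old and new DNA to check for the other plausible cause, nuclease contamination. If the old DNA is already smeared, it was damaged in the tube. If DNA smears only after digestion, replace the digest reagents, and clean up the prep if that doesn't cure it.

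If the two bands return, carry on with the next step. Suspect the clone only if fresh intermediate DNA gives a wrong pattern beside a normal parent. Keep working BAC preps at 4 °C from now on, with the glycerol stocks as your archive.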